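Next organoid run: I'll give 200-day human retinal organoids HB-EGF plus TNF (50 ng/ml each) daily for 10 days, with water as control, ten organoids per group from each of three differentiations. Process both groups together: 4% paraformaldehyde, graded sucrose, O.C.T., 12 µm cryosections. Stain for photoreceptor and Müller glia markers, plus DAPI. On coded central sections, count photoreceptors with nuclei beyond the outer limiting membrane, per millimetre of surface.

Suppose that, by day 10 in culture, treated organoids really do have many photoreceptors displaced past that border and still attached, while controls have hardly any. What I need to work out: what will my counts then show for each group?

What I am physically counting is a DAPI-stained nucleus in a photoreceptor-marked cell, lying outside the border drawn by the Müller glial endings. Normal inner and outer segments project past that border too, but they have no nuclei, so they shouldn't score.

Could processing put nuclei there? Sucrose shrinks tissue, and freezing and cutting can tear or smear it. But the cells are crosslinked in place first, and damage after that tends to give cracks, folds and fragments. To mislead me, it would have to move many intact cell bodies across the border, mainly in treated organoids. Treatment might make them more fragile, but that is a large demand on fixed tissue. If there were no extrusion in culture, I would expect a few stray nuclei in both groups, mostly near visible damage. The co-processed controls will show me that floor, and central sections limit false displacement from oblique cuts.

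Could I lose the real signal instead? Washes may remove loose cells, but the ones I care about are attached, and fixation should secure them. Some loss would lower the count, though nearly all would have to go to erase the contrast.

The border itself may also become patchy where cells cross it and glia react. I can follow its line from neighbouring intact stretches, using the glial stain and the edge of the nuclear layer. That leaves some borderline nuclei uncertain, but cells sitting clearly outside remain countable.

So I expect many displaced photoreceptors per millimetre in treated organoids, probably in patches, and counts near zero in controls. The treated figure may somewhat underestimate what was present in culture and will omit cells already shed, but the difference should be clear and reflect real displacement. I can run this as planned.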